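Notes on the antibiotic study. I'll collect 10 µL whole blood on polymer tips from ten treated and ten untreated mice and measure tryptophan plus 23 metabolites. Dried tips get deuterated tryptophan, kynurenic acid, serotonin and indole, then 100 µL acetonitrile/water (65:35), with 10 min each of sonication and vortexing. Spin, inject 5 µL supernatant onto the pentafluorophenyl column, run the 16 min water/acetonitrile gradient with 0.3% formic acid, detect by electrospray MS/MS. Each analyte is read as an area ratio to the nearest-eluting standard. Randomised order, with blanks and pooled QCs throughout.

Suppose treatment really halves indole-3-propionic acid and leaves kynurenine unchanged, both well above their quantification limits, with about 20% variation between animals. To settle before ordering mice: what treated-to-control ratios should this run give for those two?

Expect treated-to-control ratios of about 0.5 for indole-3-propionic acid and about 1.0 for kynurenine.

Neither analyte has its own labelled standard, so differences in recovery and ionisation will not be corrected perfectly. That matters for absolute concentrations, but any constant factor cancels when one group is divided by the other. The same goes for standards added after drying, which miss incomplete extraction from the tip. To distort a ratio, the error would have to differ with treatment, for example through a drug residue suppressing ionisation at just that retention time. With blood diluted roughly tenfold and separated over 16 minutes, there is no particular reason to expect that. Both groups give the same volume of the same matrix, and random injection order spreads any drift across them.

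With 20% variation and ten mice per group, each ratio has a standard error of roughly 9%. Observed values should usually fall around 0.4 to 0.6 and 0.8 to 1.2, respectively. A halving will be clear, so ten per group is enough to order.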